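"We depleted the protein and transport didn't change, so it isn't involved." That quick verdict can be wrong in malaria parasites engineered to need a drug to make a transport protein. The controls, still on the drug, can already be defective, perhaps through incomplete expression. You are comparing two impaired cultures.

Now consider a proton channel, Hv1, in cultured cells. Add a chelator to mop up zinc, and the channel opens more easily. Add albumin, a true activator, and nothing further happens, probably because both promote one activated state. In each case, two groups agree because the reference already shows the effect.

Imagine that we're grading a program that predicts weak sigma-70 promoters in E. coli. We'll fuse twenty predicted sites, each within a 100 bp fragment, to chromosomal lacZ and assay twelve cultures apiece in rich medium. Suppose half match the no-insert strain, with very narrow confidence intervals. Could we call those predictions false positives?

Again we would be reading agreement as absence, so ask what the reference is doing. Our no-insert strain stands where the drug-fed parasites and the chelator bath stood, and it is already making enzyme. There is a difference, though. Their hidden effects are present in both groups, whereas ours can partly vanish when DNA is inserted. We don't know why. But if background drops from five units to two, a promoter worth three produces a perfect tie, and we penalise the program for being right.

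Those predictions would be unresolved, whatever the error bars. Each fragment needs its own baseline, since the shift may differ in size or even direction. Keep its length and junctions, and change the −11 adenine to thymine in every candidate facing lacZ. Assay each pair alongside the no-insert strain. Where mutation reproducibly reduces expression, credit the prediction. Where it doesn't, record no activity detected from those elements in that medium.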